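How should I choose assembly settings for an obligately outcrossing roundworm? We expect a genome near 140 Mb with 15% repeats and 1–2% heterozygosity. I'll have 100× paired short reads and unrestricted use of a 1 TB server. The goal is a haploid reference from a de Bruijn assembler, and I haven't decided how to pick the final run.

Best answer: People usually fret about memory, but a terabyte is plenty here. The harder matter is wanting one representative from two non-identical originals. In any such task, more output may just mean more repetition, since whatever isn't recognised as equivalent is probably kept twice.

Your originals are homologous chromosomes, so choosing the run that recovers the most bases could select the worst one. A shattered assembly can be half again too long, padded with short redundant contigs, while lacking part of the genome. It can also lie just one parameter value away from a good one.

Set your targets first, by estimating haploid size, depth and heterozygosity from the raw k-mer spectrum. Sweep the settings, including consecutive values, and be wary of runs that lose much length between 200 bp and 1 kb cutoffs. Map the reads back, deduplicate and call SNPs. Reduced depth and SNP density flag expansion, and local rises suggest collapse. Keep the most contiguous run that meets your targets.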